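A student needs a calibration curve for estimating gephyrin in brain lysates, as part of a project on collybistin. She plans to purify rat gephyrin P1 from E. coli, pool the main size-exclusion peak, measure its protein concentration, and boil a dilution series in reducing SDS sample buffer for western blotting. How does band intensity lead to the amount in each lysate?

Each band arises from antibody binding to unfolded chains. Within the linear range, intensity I = km + b, where m is gephyrin mass, k is the slope and b is background. An unknown therefore contains m = (I − b)/k.

Oligomeric state matters when reconstituting native gephyrin with SH3-lacking collybistin, because lipid-free trimers give no complex detectable by size exclusion, whereas higher oligomers do. Here, boiling in SDS dismantles either form, so the starting state never enters the equation. Pool the main peak as planned, and fit k and b from standards on the same blot.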